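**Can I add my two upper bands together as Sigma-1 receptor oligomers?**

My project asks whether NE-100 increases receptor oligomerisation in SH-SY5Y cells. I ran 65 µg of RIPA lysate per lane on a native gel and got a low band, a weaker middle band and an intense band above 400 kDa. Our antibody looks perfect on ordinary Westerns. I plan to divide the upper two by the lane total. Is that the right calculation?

That sum would probably overstate your oligomers and understate any drug effect, because the highest band is likely background. If background equals all your specific signal, a true 10% becomes (10 + 100)/200, or 55%. Your ordinary Western cannot exclude this, as the antibody encounters different epitopes under native conditions.

The deciding experiment is to put receptor-knockout and parental lysates on one native gel. Anything still present in the knockout stays out of both numerator and denominator. Include lanes at roughly 25 µg too. Expect less top signal there, but don't take that alone as proof.

Also incubate some living cells with 2 µM BD-1047 for three hours. This antagonist should drain the low band and strengthen the middle one, supporting their assignment as protomers and oligomers respectively.

If everything fits, compute middle/(middle + low) lane by lane and compare NE-100 with vehicle. Don't normalise to your denaturing Western, where antibody reactivity may differ. The evidence for this pattern comes from a single experimental system, so keep your labels provisional until your controls are done.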